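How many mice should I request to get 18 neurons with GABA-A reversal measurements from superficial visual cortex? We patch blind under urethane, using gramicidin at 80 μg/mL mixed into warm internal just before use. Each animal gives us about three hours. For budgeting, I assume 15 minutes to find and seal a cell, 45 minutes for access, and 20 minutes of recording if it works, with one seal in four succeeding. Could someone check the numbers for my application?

Change the 45-minute allowance before counting animals, because it dominates your budget. It suits slices, but with your solution in living cortex, good patches open within about 10 minutes. Those still over 100 MΩ then reportedly never become usable, so you would spend 35 extra minutes on every failure.

Time each attempt from the gigaseal, apply −10 mV steps, and calculate series resistance in MΩ as 10 over the peak transient in nA. Record when it plateaus below 100 MΩ. If it is above that at 10 minutes, take a new pipette, even if it is creeping down.

On your assumptions, one success currently costs 4 × (15 + 45) + 20 = 260 minutes, so 18 need about 26 mice. With the shorter limit, it costs 4 × (15 + 10) + 20 = 120 minutes, or about 12 mice in total. Add a margin for ruptures and lost preparations.

The limit reflects one laboratory's experience, and your success rate is a guess. Plot resistance over time for every early seal, then revise the estimate. If successes bunch near 10 minutes, follow a few slower patches to see whether extra time pays.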